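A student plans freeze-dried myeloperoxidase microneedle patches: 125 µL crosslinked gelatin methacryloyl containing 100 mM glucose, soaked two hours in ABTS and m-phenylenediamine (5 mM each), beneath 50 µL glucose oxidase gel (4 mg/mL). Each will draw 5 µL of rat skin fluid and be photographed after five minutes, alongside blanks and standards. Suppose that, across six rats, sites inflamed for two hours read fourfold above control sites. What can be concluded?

I'll follow the enzyme from the skin. Neutrophils can arrive and release myeloperoxidase within two hours, but some stays inside cells or bound to tissue, and the gel will hold back some of this large protein. I am therefore sampling only a recoverable fraction.

Next it needs peroxide. Could glucose or peroxide in inflamed fluid inflate the colour? Five microlitres brings roughly 25 nmol of glucose and, even at 1 mM, 5 nmol of peroxide. The patch starts with 12,500 nmol of glucose, so even if soaking removes 90%, it retains about fifty times the sample's contribution, with abundant oxidase. Peroxide also needs a catalyst to give much colour in five minutes. I can't get a fourfold difference from that.

Finally, something else could oxidise the dye. Haemoglobin is a weak peroxidase, but is abundant enough to matter if inflamed sites bleed more. Shallow needles should draw little blood, so neutrophil enzyme seems likelier, although a myeloperoxidase inhibitor such as 4-aminobenzoic acid hydrazide would confirm the attribution.

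I would conclude that inflamed sites yield more peroxidase activity, most likely from myeloperoxidase. The fourfold figure describes the sampled fluid, provided both readings lie within the standard curve, and need not equal the change in total tissue enzyme.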